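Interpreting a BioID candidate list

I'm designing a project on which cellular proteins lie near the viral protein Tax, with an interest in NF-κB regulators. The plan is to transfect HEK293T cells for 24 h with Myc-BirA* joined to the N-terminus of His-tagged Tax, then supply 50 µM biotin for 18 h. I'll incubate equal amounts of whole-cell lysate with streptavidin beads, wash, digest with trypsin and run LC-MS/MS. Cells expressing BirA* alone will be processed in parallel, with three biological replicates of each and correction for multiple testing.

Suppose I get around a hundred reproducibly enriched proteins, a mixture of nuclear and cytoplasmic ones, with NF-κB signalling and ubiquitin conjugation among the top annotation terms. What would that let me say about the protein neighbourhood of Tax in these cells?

The ligase adds about 35 kDa to a 40 kDa protein, so it could disturb Tax's localisation or signalling. To invalidate the list, though, it would have to strand or largely inactivate Tax. N-terminal fusions generally leave Tax able to signal, and a mixture of nuclear and cytoplasmic hits with NF-κB and ubiquitin machinery is what a functioning, shuttling Tax should give. Gross disruption is therefore unlikely. Individual contacts could still be lost, especially PDZ proteins if the His tag caps the C-terminus.

Biotin labelling also consumes lysines, including potentially those whose ubiquitination helps Tax activate IKK. That would require heavy occupancy of those particular sites to matter, whereas BirA* labels slowly and fresh Tax is made throughout. I would expect little effect on the overall picture.

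Tax itself changes transcription, so an induced protein could show more background labelling or bead binding without being any closer. The BirA* control accounts for endogenous biotinylated carboxylases and general stickiness, but not for this. It could explain a few hits, such as the NF-κB targets p100 or A20, which can also be true neighbours. It is unlikely to explain a hundred, and checking your favourites in the input lysate would identify the doubtful ones.

You could reasonably say that these are candidate neighbours of Tax in HEK293T cells, spanning both compartments and enriched for NF-κB and ubiquitin regulators. They probably came within roughly 10 nm of the fusion at some time during the 18 hours. The list pools locations and times, so it doesn't establish direct binding, a single complex, a functional role or the same neighbourhood in infected T cells, and absence from it means little. I would proceed, use detected proteins as the annotation background, and confirm the fusion with staining and an NF-κB reporter. Then follow up leading candidates by co-immunoprecipitation and knockdown.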